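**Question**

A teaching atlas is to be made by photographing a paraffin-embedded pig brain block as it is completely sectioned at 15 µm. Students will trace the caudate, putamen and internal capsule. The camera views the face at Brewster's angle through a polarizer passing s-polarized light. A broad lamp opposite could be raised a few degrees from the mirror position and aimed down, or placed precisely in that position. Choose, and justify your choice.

**Model answer**

The precise placement is optimised for isolating a surface, whereas the task requires telling apart the materials within that surface. These aims can conflict. Light that bounces directly off a face carries mostly its texture, and probably overwhelms the light returned by the materials themselves.

Here the texture is left by the microtome knife, and the materials are the gray nuclei and the white capsule between them. Precise placement would exclude buried tissue, but give strongly striped pictures with indistinct borders. The atlas could not be retaken, since sectioning consumes the block.

The raised lamp is therefore better. With the camera and polarizer unchanged, a small departure from Brewster's geometry recovers gray/white contrast. No universal offset is known, so several should be compared on a face showing both capsule and nuclei. If stripes overpower the anatomy, the lamp is too close to alignment. If structures beneath the cut appear, it has gone too far. One should select the strongest contrast with negligible show-through, tolerate the remaining lines and secure the lamp. Only then should the atlas key say which tissue looks pale, because the order can invert.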